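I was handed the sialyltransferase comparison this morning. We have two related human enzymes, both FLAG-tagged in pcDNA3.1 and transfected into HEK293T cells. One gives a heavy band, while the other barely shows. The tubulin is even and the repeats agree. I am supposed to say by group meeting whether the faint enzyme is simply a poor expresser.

I can't tell yet. This backbone might suit one coding sequence and hold back the other, and every repeat would faithfully reproduce that. Another plasmid could erase the whole difference.

I'll find a vector with a different 5′ untranslated region and move both inserts over, leaving FLAG and the Kozak sequences alone. Then I'll blot all four together and compare the tubulin-normalized faint-to-strong ratio between vectors. If it climbs toward one, I drop the label "poor expresser." If it stays low, an intrinsic cause becomes worth chasing.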